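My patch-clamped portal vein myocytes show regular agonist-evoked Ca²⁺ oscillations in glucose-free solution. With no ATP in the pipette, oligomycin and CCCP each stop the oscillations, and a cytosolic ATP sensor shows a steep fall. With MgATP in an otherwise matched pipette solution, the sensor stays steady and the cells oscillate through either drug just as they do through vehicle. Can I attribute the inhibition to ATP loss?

Yes, report ATP loss as the explanation under your glucose-free conditions. Calculate inhibition as 1 − after/before and compare the pipette solutions, treating animals as replicates. Matching drug effects can mislead when oligomycin suppresses oscillations through reactive oxygen species. Support for that varies among labs, so anyone with unexplained inhibition should check it using a mitochondrial antioxidant and oxidant probes. Your cells, however, oscillate normally in either drug once ATP is supplied. That leaves no separate suppression to explain, and you can proceed without those extra experiments.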